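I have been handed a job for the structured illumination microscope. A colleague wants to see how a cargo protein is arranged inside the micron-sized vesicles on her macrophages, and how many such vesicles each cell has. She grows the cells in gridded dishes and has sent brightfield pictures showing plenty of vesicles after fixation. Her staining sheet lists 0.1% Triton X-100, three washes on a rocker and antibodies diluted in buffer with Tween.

Before booking the microscope, I need those vesicles to survive staining. Better resolution cannot recover something that has floated away. Fixation leaves them fragile enough that 0.01% SDS with 0.004% Triton can lift them off, and her sheet calls for 25 times that much Triton. I could end up with beautiful pictures of bare cells.

I will use 0.0015% SDS and 0.0006% Triton instead, which means adding 150 µL and 60 µL of the respective 0.1% stocks to 9.79 mL of PBS. The dishes get 8 minutes at room temperature and a single slow wash down the wall. I am dropping both the rocker and the Tween.

Even so, perhaps half the vesicles will go, so I must tell her that my numbers understate the original load. The grid lets me revisit her cells in brightfield and divide the final count by the initial one.

These conditions have little validation across antibodies. I will include isotype and detergent-free dishes, and make sure the interior signal exceeds both before interpreting any pattern.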